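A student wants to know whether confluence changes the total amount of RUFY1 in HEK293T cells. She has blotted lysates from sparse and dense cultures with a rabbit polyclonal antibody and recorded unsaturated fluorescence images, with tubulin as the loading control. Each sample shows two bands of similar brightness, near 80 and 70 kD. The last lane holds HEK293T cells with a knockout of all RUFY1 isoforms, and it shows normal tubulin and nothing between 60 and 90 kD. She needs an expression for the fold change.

Start from what produces the signal. After background subtraction, the two bands together contain long isoform L, short isoform S and any unrelated protein N that the antibody binds. With each term divided by tubulin, the summed signal is T = L + S + N.

Suppose confluence multiplies L + S by R while N stays constant. Then:

Observed fold change = [R(L + S) + N] / (L + S + N) = (1 − f)R + f

Here f is N/T in the sparse cultures. Any appreciable f pulls the answer toward one. That happens with Santa Cruz sc-398740 in HeLa lysates, where the 70 kD band survives knockdown, so only the 80 kD band should be measured and reported as the long isoform.

A knockout sets L and S to zero and therefore displays N directly. This student's knockout lane is loaded normally and empty at both positions. For her antibody and cells, f is effectively zero and the expression reduces to R.

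She should sum as usual. She calculates area × (band mean − background mean) for each band, adds the two, divides by tubulin and then divides by the sparse-culture mean. The result is the fold change in total RUFY1.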